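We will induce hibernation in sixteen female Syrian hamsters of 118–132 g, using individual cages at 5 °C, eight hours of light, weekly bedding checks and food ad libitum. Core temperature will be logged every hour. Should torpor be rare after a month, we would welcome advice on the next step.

Reviewer: Your animals never run short of anything essential, and abilities reserved for hard times are easily missed under such care. Similarly, though for reasons unknown, weak hormone defects in Arabidopsis roots hide on level plates and appear on upright ones shifted from darkness to light. Your forgiving condition is the food supply, so a quiet month would say little about these hamsters' capacity.

Make rationing the next step. Scarcity triggers hibernation in this species, which otherwise takes some three months. Your month of cold will cover the three-week acclimation. Check that weights are 115–135 g, remove hoards but keep nests, and feed 10 g, then 5 g, then 3 g each day. Torpor should follow in about ten days. Request explicit approval now, including daily breathing checks and limits for rewarming and refeeding.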